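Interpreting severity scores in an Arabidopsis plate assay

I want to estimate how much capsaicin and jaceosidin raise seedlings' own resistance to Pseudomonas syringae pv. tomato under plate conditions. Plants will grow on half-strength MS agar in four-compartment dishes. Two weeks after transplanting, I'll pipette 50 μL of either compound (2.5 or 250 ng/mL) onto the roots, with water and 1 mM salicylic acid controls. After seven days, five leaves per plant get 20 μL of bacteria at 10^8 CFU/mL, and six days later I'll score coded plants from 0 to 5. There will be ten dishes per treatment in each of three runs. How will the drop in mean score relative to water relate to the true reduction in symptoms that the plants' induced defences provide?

The first thing to check is whether the compounds could suppress the bacteria directly, which would lower scores without any help from the plant. Your 50 μL doses deliver only 0.125 or 12.5 ng. In roughly 5 mL of agar per compartment, the higher dose gives about 2.5 ng/mL. Even if all of it reached a single 20 μL inoculum drop, it would give about 0.6 μg/mL, whereas such compounds generally need tens to hundreds of μg/mL to inhibit bacteria. With root application and a seven-day wait, actual leaf exposure will be far lower, so direct inhibition is not a credible contributor.

The other concern is saturation. Each leaf receives about two million bacteria, and six days in a humid dish allows plenty of disease. If nearly all water controls reached 5 early, protected plants could catch up and the difference would shrink. However, drops placed on the surface deliver only a fraction of their bacteria into the leaf, and symptoms take days to develop, so this is a reasonable challenge. The spread of control scores and their separation from salicylic acid will show whether you have hit the ceiling.

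I would expect the drop in mean score to be a fair estimate of the symptom reduction provided by the plants' induced response, with no appreciable inflation from antibacterial action. Report it in score units at day six under these plate conditions, since an ordinal scale does not convert directly into percentage leaf damage or bacterial load.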